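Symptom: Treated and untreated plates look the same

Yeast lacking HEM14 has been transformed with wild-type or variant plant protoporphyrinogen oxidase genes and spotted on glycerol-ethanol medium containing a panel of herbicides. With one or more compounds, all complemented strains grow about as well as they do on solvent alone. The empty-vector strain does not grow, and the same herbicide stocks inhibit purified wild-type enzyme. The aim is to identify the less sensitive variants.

Likely cause: The conditions are not inhibiting the enzyme inside cells, so this growth is no evidence of resistance. Useful plate concentrations can lie 200–600 times above the enzyme IC50. A single pH can also favor one herbicide while weakening another.

Remedy: Establish conditions compound by compound.

1. Make medium at pH 3 and at pH 6. Add acid only once the autoclaved agar has cooled, to avoid degrading it.
2. Challenge wild type with a twofold dilution series on both. Saflufenacil is most likely to work near 500 µM at pH 3, and carfentrazone near 100 µM at pH 6. Confirm that each stays dissolved. These values have little testing behind them, so recheck whenever the host, promoter, enzyme, or inoculum changes.
3. Select the combination that leaves almost no wild-type growth while permitting growth on a control with the same pH and DMSO level.
4. Retest the variants there in about four biological replicates, judging each against its control.

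If the symptom persists: Some potent inhibitors, including fomesafen, may not suppress yeast at either pH. Mark the result as uninformative and move to enzyme or whole-plant testing.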